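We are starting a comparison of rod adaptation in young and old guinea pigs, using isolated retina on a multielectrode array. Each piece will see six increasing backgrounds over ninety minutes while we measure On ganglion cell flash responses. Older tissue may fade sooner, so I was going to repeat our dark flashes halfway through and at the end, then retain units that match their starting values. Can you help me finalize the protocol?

Validate that retention rule before letting it select your units. In primate On parasol cells, weak dark responses are nonlinearly suppressed, and light exposure appears to lift some of that suppression without meaningful bleaching. A fading unit might then match its starting value. If this varied with age, you would bias your comparison. The primate evidence is sparse and may not transfer to guinea pigs.

Run a pilot at both ages. Find a dim background where responses are repeatable and proportional to flash strength, starting around 0.05 isomerizations per rod per second. Measure both it and darkness before and after your series, with darkness first. Changed dark responses alongside steady dim-background responses point to light history.

Unless darkness proves repeatable, take all dark data at the start of each fresh piece, using several strengths. Present your chosen background next and after every test level, with an unchanging flash. Divide baseline-subtracted counts by flash strength, and reject periods with lasting shifts beyond trial uncertainty. Compare ages using gain relative to that background.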